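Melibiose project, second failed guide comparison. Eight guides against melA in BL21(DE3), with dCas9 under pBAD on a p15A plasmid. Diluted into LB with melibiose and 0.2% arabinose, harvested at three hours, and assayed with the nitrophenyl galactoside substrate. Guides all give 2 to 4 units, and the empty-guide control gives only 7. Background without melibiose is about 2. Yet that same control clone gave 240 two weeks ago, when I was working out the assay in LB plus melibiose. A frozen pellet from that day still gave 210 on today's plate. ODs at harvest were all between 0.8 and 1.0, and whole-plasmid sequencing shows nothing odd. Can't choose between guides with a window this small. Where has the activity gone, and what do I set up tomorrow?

The arabinose is my main suspect, since it was absent when you got 240. BL21(DE3) metabolises arabinose, which can lower cAMP, and melAB needs cAMP-CRP as well as MelR to switch on. The frozen pellet clears your assay, and the matched ODs and sequencing make growth stage and plasmid faults unlikely. Your guides may be fine, and I'd compare them without arabinose. Uninduced pBAD on a p15A plasmid can leak enough dCas9 for strong knockdown, though you'll need to check that yours does.

The second possibility is that induced dCas9 is responsible, through burden or because the empty guide carries a placeholder spacer that hits something. A distant third is a bad melibiose stock, if it has changed.

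Tomorrow, grow all eight guides, the control clone and plasmid-free BL21(DE3) in LB with fresh melibiose and no other added sugar. For the last two strains, add a tube without melibiose, one with melibiose and 0.2% arabinose, and one with both sugars and 5 mM cAMP. Harvest at your usual OD, and include the frozen pellet if any remains. Start the overnights tonight.

If the control returns to 200 or so without arabinose and good guides pull it towards background, you have your comparison. Confirm the ranking on a second day.

If arabinose kills activity in the plasmid-free strain too, the sugar is responsible, and rescue by cAMP points to catabolite repression. If only the plasmid-bearing control drops, blame dCas9 or the placeholder, and use a proper non-targeting guide. If both are low even without arabinose, compare the melibiose and medium with those from your good day.

Only if every guide is weak uninduced, try 0.0002, 0.002 and 0.02% arabinose, or arabinose with cAMP, accepting only conditions that keep the control near 200. Low arabinose gets consumed and can induce only some of the cells. It also helps to induce dCas9 about an hour before adding melibiose, so MelA doesn't accumulate before repression starts.

Failing that, preinduce with arabinose, wash, and give melibiose alone for about an hour, as dCas9 should persist that long. If you need induction in the longer term, I'd move dCas9 to an aTc-inducible promoter, which takes the second sugar out of the experiment.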